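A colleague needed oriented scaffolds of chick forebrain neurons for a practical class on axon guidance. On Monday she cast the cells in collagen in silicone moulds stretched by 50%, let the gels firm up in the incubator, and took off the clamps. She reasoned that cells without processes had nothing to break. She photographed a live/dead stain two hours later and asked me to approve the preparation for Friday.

I would recast these gels. Being round does not ensure protection when set collagen is compressed, and neurons that stain live on Monday may be mostly dead by Thursday. She should unclamp as fibrils first appear, after about five minutes at room temperature, and then finish gelation for 30 minutes at 37 °C. That aligns the collagen while sparing cells, and it matters more than reducing the stretch. The evidence comes from hippocampal neurons, so she should compare her chick cultures with unstretched gels on day 3, using staining and a metabolic assay.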